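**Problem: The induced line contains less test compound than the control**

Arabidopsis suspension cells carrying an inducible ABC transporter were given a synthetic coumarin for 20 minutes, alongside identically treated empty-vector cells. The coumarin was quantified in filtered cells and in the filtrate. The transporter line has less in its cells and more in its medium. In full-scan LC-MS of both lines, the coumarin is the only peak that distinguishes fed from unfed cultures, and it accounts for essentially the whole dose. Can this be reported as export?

**Diagnosis:** Yes, these data support net export. Measuring only the compound you added becomes misleading when cells rapidly convert it into conjugates, as plant cells often do by attaching sugars to phenolics. An exporter can then deplete a large, unmeasured store even while the free compound rises. Your scans show no derivatives, and the dose is recovered unchanged, so there is no such store. The measurements you have are sufficient.

**Action:** Complete the ordinary analysis.

1. Confirm from your records that the cultures had equal cell densities and that both fractions were frozen promptly after filtration.
2. Multiply each concentration by the volume of the corresponding extract or medium, allowing for dilutions and subsampling, to obtain moles per incubation.
3. Calculate the retained fraction as C/(C + M), where C is the coumarin in the cells and M is the coumarin in the medium.
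4. Tabulate recovery, (C + M)/amount added, for each flask. Yours is essentially complete, which rules out unequal losses as the source of the difference.
5. Compare retention between the lines across replicate cultures. Consistently lower retention, together with the gain in the medium, supports export. Higher retention and a depleted medium would have supported import.

**Reporting:** State that expression of the transporter increases net export of this coumarin over 20 minutes. Give the retained fractions with their variation, and mention the recovery and the absence of derivatives so that readers can see why one analyte was enough. There is no reason to add an enzyme digestion or buy glycoside standards for these samples.

The conclusion applies to this compound and incubation time. If you later change the substrate or feed for much longer, look at the fed and unfed scans again.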